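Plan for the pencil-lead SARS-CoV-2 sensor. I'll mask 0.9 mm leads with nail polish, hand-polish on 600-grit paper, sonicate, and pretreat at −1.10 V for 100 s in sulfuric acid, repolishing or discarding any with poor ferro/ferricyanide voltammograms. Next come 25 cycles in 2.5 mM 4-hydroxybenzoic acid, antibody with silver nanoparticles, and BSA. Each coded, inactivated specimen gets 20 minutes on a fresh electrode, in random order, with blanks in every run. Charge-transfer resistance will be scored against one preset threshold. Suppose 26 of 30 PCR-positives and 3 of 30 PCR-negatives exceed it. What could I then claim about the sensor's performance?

I could claim about 87% sensitivity (95% confidence interval roughly 70–95%) and 90% specificity (roughly 74–97%) against PCR in this panel, with 53 of 60 specimens classified correctly.

Could differences between hand-polished electrodes have produced that separation? Poor electrodes are screened out, and coded specimens go onto fresh ones in random order, so the remaining variation falls on positives and negatives alike. It could cause some of the seven misclassifications, but would not plausibly put 26 positives and only 3 negatives over a threshold fixed beforehand. The figures already include that fabrication scatter. The sensor discriminates between the two groups, and I'll report these values as its preliminary diagnostic performance.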